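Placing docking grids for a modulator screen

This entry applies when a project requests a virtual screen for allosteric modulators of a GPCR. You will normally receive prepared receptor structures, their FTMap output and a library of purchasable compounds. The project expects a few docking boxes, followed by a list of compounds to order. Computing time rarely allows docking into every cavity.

Place boxes on pockets that rank in the top three within a structure, even when they hold fewer than 16 probe clusters. That soluble-protein benchmark excludes many real GPCR allosteric sites, and docking cannot recover a site that has no box.

1. Run FTSite on the same coordinates and take the three best results from each program, because each can catch what the other overlooks.
2. Total the hot spots that share a cavity and lie within about 5 Å, then admit pockets that rise into the top three. Probes can be divided among neighbors, although evidence for this correction is sparse.
3. Accept a pass in any structure, because counts shift with conformation.
4. Superimpose bound ligands and lipids, since the leading pockets are often theirs. Assess membrane-facing sites by other means, as neither program is reliable there.
5. Order the docking queue by count without setting a floor. Potent modulators can occupy hot spots with single-digit counts.
6. Assay a small batch before buying widely, since rank alone does not prove that a pocket binds anything tightly.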